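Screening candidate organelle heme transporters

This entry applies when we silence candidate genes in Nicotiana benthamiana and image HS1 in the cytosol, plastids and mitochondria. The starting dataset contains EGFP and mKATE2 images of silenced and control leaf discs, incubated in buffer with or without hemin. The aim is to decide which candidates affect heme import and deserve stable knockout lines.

1. Examine the cytosol of control plants first. Without surfactant, bath hemin can produce no detectable response there, probably because little gets in. Unchanged organelles then say nothing about transport.
2. Run a parallel series of 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 dark hours. This precursor boosts internal heme, which quenches EGFP.
3. Deplete heme in other discs with 0, 125, 250 and 500 µM gabaculine for 24 hours. Blocking synthesis tests the opposite direction.
4. Calculate summed EGFP/summed mKATE2 against age-matched mocks, since younger leaves carry more labile heme. Expect a fall with ALA and a rise with gabaculine in all three compartments. Nuclei respond too weakly to serve as controls.
5. Compare hemin with ALA in our own plants, because findings elsewhere are mixed. A response confined to ALA points to failed delivery.
6. Rank candidates for import only once a delivery method shifts the cytosolic ratio against its vehicle control. Surfactants are an untested remedy, and ALA responses alone do not demonstrate import.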